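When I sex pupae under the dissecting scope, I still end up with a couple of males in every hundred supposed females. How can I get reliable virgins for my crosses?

Add a second check after emergence, and keep the pupae in small groups so that one mistake cannot spoil the batch. A 2% error is ordinary for pupal sexing, but adults are much easier to tell apart. Assuming these are Anopheles or similar mosquitoes, males cannot mate until their terminalia have rotated, which takes roughly 12 to 24 hours, so you have time to catch them.

- Sex the pupae as usual, then put 10 to 20 supposed females in each netted cup with a little water and a sugar pad.
- Inspect every cup within about 12 hours of emergence. Most emerge in the evening or overnight, so check first thing and again before leaving. Look for the males' bushy antennae and terminal claspers.
- Aspirate out any males, and move only confirmed females to the holding cage.
- If you find a male that could be more than a day old, return that cup's females to stock. For important crosses, reject any cup that contained a male.

To improve the pupal sort itself, work with a few at a time and draw off nearly all the water so they lie still. Look at the genital lobe between the paddles rather than relying on body size, and reject any you hesitate over. A second pass through the females after a break catches many slips. Use separate pipettes for the two sexes, because a pupa stuck in the barrel easily ends up in the wrong pot, and take extra care on the first day of pupation, which is mostly males.

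For single-pair crosses, or over weekends when you can't check on time, let each pupa emerge in its own tube. It takes more handling but guarantees virginity.

To verify the routine, dissect spermathecae from about 20 spare females from the holding cage. Any sperm means a male got through, and you should replace that batch.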